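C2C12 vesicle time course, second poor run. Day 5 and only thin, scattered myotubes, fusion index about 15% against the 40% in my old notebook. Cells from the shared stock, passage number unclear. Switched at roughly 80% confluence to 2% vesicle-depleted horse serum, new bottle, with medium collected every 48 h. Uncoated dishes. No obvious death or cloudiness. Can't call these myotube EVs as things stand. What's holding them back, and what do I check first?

I'd suspect the shared stock first. C2C12 cells lose fusion capacity after prolonged passaging or being allowed to overgrow, and you don't know this stock's history. Thaw a documented low-passage vial and keep it below about 60 to 70% confluence during expansion.

Next is the serum, since either the new lot or the depletion could reduce fusion. The quickest check is one plate comparing shared and fresh cells, each in 2% depleted and 2% undepleted horse serum, ideally from the same lot, plus a proven lot if available. If only the shared cells fail, replace them. If both fail only in depleted serum, it's the depletion, and if only the proven lot works, change lots.

Switching at 80% and feeding every 48 hours may also be costing you some fusion. For the test, switch at 90 to 100%, rinse with PBS and feed daily. Coating with 0.1% gelatin is cheap insurance against losing myotubes. On day 5, stain for myosin heavy chain and nuclei, scoring fusion as you did in your old notebook.

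If depletion is responsible, differentiate in ordinary horse serum for four days, wash well, then collect for 24 hours in depleted medium alongside a cell-free blank. If everything fuses poorly, try about 1 µg/mL insulin or order new cells. The time course waits until fusion is back near 40%.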